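A hasty reader, seeing a gene fully induced despite a block on protein synthesis, concludes that its induction needs no new protein. Yet some such transcripts are held back at first and recover later, probably through stress signalling and the loss of feedback repressors. A single late sample puts them in the wrong class.

An empty scan can deceive in a related way. Cell-laden gels, mineralized in culture and placed under mouse skin without a bone-inducing factor, can keep their mineral for a few weeks and then lose it, for reasons that remain uncertain. In both examples, the final state conceals an earlier one.

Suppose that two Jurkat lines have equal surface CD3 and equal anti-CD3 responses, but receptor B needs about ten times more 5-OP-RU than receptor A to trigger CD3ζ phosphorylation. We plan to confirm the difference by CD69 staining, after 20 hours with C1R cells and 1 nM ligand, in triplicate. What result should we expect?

The plan tests a difference in a rapid event by sampling once, long afterwards. Over such an interval, a lagging response can recover all of its deficit. Receptor B corresponds to the delayed transcript, and the CD69 plateau is where it overtakes nothing but may draw level. As with the implant, something real disappears before anyone looks, although here it is the contrast that goes, while the signal stays.

Expect a shrunken difference, and quite possibly none. The phosphorylation result might then be wrongly discarded.

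To compare the receptors, read CD69 at about 4 hours, before the weaker one catches up. Titrate 5-OP-RU from 0.0001 to 1 nM, and divide the dose that B needs by the dose that A needs for the same response. B should need more, though the ratio need not equal that for phosphorylation. If the curves coincide, sample earlier before calling the receptors equivalent.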